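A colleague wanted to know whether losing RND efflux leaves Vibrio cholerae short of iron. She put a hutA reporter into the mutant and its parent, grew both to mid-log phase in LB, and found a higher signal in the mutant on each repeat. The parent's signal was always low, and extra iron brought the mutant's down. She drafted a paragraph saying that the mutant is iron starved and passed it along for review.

The hutA promoter answers to two regulators: Fur represses it, and the Cpx envelope stress response strongly induces it. Losing RND efflux activates Cpx even in LB, apparently because vibriobactin is retained, so hutA can rise while other Fur targets stay unchanged. Neither repeatability nor a low parental baseline tells her which regulator is responsible.

Her iron control cannot tell her either. Added iron also shuts off Cpx, presumably by repressing siderophore synthesis, just as deleting vibF shuts it off. The signal would fall under either explanation.

The most valuable additions are more targets and a cpxR deletion. She should measure irgA, tonB1 and vibF alongside hutA under identical conditions and divide each mutant value by the parental value. A cpxP reporter will show whether Cpx is active. She should then assay every elevated reporter in the parent, the mutant and a cpxR deletion of each. Several targets staying high without CpxR would support Fur derepression. A lone hutA increase that vanishes without CpxR belongs to Cpx.

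Two checks complete the work. To show that the reporters can detect shortage, she should give about 130 µM dipyridyl for an hour, with and without equimolar iron. The cpxR deletions need this treatment too, since chelation can itself activate Cpx. She should also compare growth in low-iron and supplemented medium, with and without vibF. A defect cured by removing synthesis suggests toxicity from retained siderophore.

For now, her paragraph should say that hutA expression is increased, iron status is undetermined, and Cpx is the leading explanation. With a flat panel and CpxR dependence, she can report no evidence of iron limitation in LB. This expectation rests on one strain background in mid-log LB, and it leaves open both starvation in other media and local iron loss from respiratory proteins.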